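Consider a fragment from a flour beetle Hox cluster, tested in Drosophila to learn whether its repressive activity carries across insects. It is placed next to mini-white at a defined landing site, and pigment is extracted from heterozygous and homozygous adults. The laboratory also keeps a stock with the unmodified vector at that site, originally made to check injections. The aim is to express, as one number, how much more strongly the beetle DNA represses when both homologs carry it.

The injection-check stock is the crucial detail, because it reveals how pigment responds to a second reporter copy without any beetle DNA.

Let that stock's heterozygote produce pigment B and its homozygote produce gB. Simple dosage suggests g = 2, but g depends on the site and can be several times larger. Pigment alone cannot tell whether pairing boosts expression or pigment responds nonlinearly. Estimates of g are sparse, so treat it as an unknown to be measured.

Now let the fragment reduce pigment by a factor R1 in heterozygotes and R2 in homozygotes. The test flies produce B/R1 and gB/R2. We want the additional repression, R2/R1, but the test line alone gives:

Test het / test hom = (R2/R1) / g.

Silencing and baseline gain are therefore confounded. If g were 5 and R2/R1 were 2.5, the test line would exactly double. The unmodified vector supplies the missing term, since its het/hom ratio is 1/g. Hence:

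R2/R1 = (test het / test hom) / (vector het / vector hom).

This is the pairing-sensitive silencing score. The cancellation requires the same reporter at the same position, which rules out random insertions.

To apply it, measure all four genotypes at matched age and sex, with 30 to 50 heads in each replicate. Obtain R1 and R2 as vector pigment over test pigment, where values above 1 mean repression and those below 1 mean activation. Report both with the four means, since either can alter their quotient. For small, independent errors, the score's relative error is the square root of the sum of the four squared relative errors, so it grows near background. Only a score clearly exceeding 1 supports additional silencing.

The algebra identifies no mechanism. Test that by checking whether a Polycomb mutation darkens only the test line, including transgene homozygotes. Repeat at several controlled sites before generalizing from either outcome. The score describes adult fly eyes and leaves function in the beetle unresolved.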